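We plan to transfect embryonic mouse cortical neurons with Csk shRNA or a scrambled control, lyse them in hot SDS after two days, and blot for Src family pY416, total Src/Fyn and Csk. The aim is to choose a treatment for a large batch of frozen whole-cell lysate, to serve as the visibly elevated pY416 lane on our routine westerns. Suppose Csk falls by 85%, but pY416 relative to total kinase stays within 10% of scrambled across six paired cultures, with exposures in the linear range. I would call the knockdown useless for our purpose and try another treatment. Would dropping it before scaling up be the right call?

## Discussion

Csk phosphorylates the inhibitory tail of Src family kinases, so its loss would ordinarily be expected to raise pY416. The issue is whether the flat result could conceal an increase useful for a control lane.

Poor transfection is common in neurons, but an 85% fall in Csk across the lysate shows that delivery worked. Hot SDS makes dephosphorylation after lysis unlikely, linear exposures exclude saturation, and six paired cultures within 10% leave little room for a large effect missed by chance.

Several biological explanations remain. Residual Csk or the related kinase Chk might suffice, phosphatases might compensate, or activated kinase might be degraded. Activation could also be transient or confined to a small compartment. These possibilities would matter for a claim about Csk function, but none would brighten the band in whole-cell lysate prepared this way. A large rise in total kinase could increase pY416 per lane at a constant ratio, but there is little reason to expect one, and it would already be obvious on these blots.

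Dropping the knockdown would be the right call, since a larger batch would almost certainly reproduce the same unhelpful lane. A brief pervanadate treatment is a reasonable next candidate, tried on one culture before making the frozen stock.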